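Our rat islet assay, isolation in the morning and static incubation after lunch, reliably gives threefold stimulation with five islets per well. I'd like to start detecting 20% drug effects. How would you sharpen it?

I'd work on variation between wells, since threefold stimulation is adequate and differences in islet size probably dominate your noise. First calculate the coefficient of variation (CV) from recent runs. Detecting a 20% change with 80% power within a prep takes roughly 17 wells per group at a CV of 20%, but only five or six at 10%.

1. Use ten to fifteen islets per well, handpicked at about 100 to 200 µm. Deal them across conditions in rotation, because the best tend to get picked first.
2. Preincubate for an hour at 2.8 mM glucose, then test for an hour with staggered starts and matched vehicle, keeping DMSO at or below 0.1%.
3. Test potentiators at 8 to 11 mM glucose to leave headroom. For inhibitors, 16.7 mM usually gives a better window.
4. Extract each well with acid ethanol and express release as a percentage of content. Use DNA if the drug could change content.
5. Assay in duplicate, diluted to the middle of the standard curve, with each comparison on one plate.

Start with six wells per condition and four to six independent preps, analyzing log-transformed prep means as pairs. Include 10 nM exendin-4 as a positive control.

If the CV stays above 15%, split one prep to compare your usual schedule with overnight recovery, and switch only if the replicates tighten.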